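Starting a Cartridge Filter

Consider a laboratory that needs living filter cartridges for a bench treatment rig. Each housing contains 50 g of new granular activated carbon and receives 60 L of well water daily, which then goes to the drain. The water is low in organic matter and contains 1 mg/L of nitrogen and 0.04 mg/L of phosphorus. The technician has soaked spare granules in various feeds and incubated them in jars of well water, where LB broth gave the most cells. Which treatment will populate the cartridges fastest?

The jars answer a different question. A jar contains one fixed allowance of minerals, which favours LB because it brings its own nitrogen and phosphorus. A cartridge receives new minerals continuously while adsorbed sugar stays in place. This is the likely reason that sucrose can yield several times more biofilm than LB under flow.

1. Calculate the supply of each element per gram as concentration × flow × time ÷ dry carbon mass. Over eight days, each gram here meets 9.6 L of water, carrying 9.6 mg nitrogen and about 0.38 mg phosphorus.

2. Compare supply with demand. At a molar C:N:P ratio of 100:10:1, 10 mg of substrate carbon requires about 1.2 mg nitrogen and 0.26 mg phosphorus, probably an overestimate because it assumes complete consumption. Both are covered, so choose sucrose. If either fell far short, you would raise the flow or compare both feeds in small flowing beds.

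3. Shake each dry gram in 50 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature. Acetate adsorbs poorly and glucose washes off too readily to substitute.

4. Confirm uptake as the fall in dissolved organic carbon concentration × volume ÷ dry mass, aiming for about 10 mg per gram.

5. Rinse briefly, fill the housing and run the water through once. It provides the bacteria as well as the minerals.

6. Sample around day eight, the approximate peak. Sonicate the granules and count cells per dry gram by flow cytometry, alongside an unloaded cartridge. Extract both identically, since one sonication may leave over half the cells behind.

The young film has low diversity and generally fewer cells than a mature filter, and its advantage disappears within about two months. The evidence is narrow, so test the ranking directly if the water is recirculated or almost lacks either element.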